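Can several markers agree and still mislead? In stool from people with short bowel syndrome, most genes of a bacterial pathway for converting bile acids can be detected even when its products are almost absent. Other bacteria probably contribute similar genes, so a more distinctive one, baiE, makes a better guide. Piling up shared features cannot tell their owners apart.

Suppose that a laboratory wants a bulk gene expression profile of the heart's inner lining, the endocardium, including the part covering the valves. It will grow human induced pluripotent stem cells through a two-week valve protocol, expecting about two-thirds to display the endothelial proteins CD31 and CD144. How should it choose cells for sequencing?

Demanding both proteins sounds rigorous, but any population sharing them gets counted too. Like the bystander bacteria, blood vessel cells in these cultures pass both tests, and their genes would be reported as endocardial.

The distinguishing markers come from knowledge of fetal hearts: endocardium is rich in LEPR, while vessel lining carries CLDN5. The laboratory should sort living CD144-positive cells, keeping those with LEPR and without CLDN5, using antibodies that recognize the proteins' outward-facing parts. The traditional endocardial marker, NPR3, would be a mistake, since it picks out chamber lining and leaves valve cells behind. Because this sort is little tested, a pilot should first confirm that the chosen cells are richer than the CLDN5-positive ones in an independent endocardial gene, such as ART4.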